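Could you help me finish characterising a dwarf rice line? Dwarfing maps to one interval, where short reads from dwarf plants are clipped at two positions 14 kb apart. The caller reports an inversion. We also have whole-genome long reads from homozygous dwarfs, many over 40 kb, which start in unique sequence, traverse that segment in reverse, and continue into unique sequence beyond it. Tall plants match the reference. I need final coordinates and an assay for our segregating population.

Your long reads cover the entire segment and both unique flanks on single molecules, and that decides the approach. Clipped short reads can mislead when carriers have sequence missing from the reference, because those reads may accumulate on a similar repeat at an intact location. Your molecules show directly that the DNA changes direction at both reported positions. You can proceed with a standard inversion analysis, without separately sequencing each site or remapping to an amended reference.

1. Extract the spanning reads, make a consensus, and polish it with the dwarf short reads. Align it to the reference to obtain both junctions.

2. Inspect each junction for microhomology and small gains or losses of bases. Report the coordinates with the assembly version, giving a range wherever identical bases make the exact position ambiguous.

3. Overlay the gene annotation. Note genes interrupted by either end, genes inside the segment, and any that may have been separated from regulatory sequence.

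4. Design a three-primer assay. Place a common primer outside the left junction, pointing inward. Add one partner just inside that junction in the tall arrangement and another just inside it in the dwarf arrangement. Choose short products that separate on a gel, such as 250 and 400 bp.

5. Check the assay on both homozygotes, a known heterozygote, and a no-template control. The heterozygote should give both bands.

6. Genotype the population and test the inversion against height. Then include its genotype as a covariate and see whether nearby markers retain any association.

You can draw both breakpoints now. Describe the inversion as associated with dwarfing, since a closely linked change could segregate with it. Showing that it causes the trait will take a functional test, such as complementing an interrupted gene.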